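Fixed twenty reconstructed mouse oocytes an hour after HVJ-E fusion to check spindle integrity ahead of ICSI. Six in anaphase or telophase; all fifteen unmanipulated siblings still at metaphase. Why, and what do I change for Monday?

Your manipulation has most likely activated the eggs, which can happen even with HVJ-E, and the hour's wait let meiosis resume without sperm. With all the siblings still arrested, ageing or fixation alone is a poor explanation.

On Monday, try ICSI first, so that the sperm is already present. Inject intact recipients, move them straight into 2.5 µM cytochalasin B for 5 to 10 minutes, then exchange spindles, fuse immediately and wash thoroughly. This may not help in every lab, so run both orders on eggs of the same age alongside ICSI-only controls, scoring two pronuclei and a second polar body.

Also reduce the triggers, likeliest first:

1. Calcium entered during manipulation or fusion. Use calcium-free medium for both when transferring first, and the lowest HVJ-E concentration that fuses reliably. Try half your current strength, with a dip of only a few seconds. Return the eggs to normal medium once fused, since they need calcium after ICSI.
2. The eggs were old enough to activate easily. Collect at 13 to 14 hours after hCG and aim to finish fusion by about 16 hours.
3. Handling added stress. Keep hyaluronidase brief, piezo pulses low and away from the membrane, and the stage at 37°C. Work in batches of ten or fewer, and check that no stock is made up in ethanol.

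To find the trigger, run three uninjected controls of about ten eggs each: spindle removal and replacement under your old conditions, sham manipulation without HVJ-E, and HVJ-E exposure alone. Activation in the shams points to handling or medium, while activation with HVJ-E alone points to the reagent. If only reconstructed eggs activate, suspect fusion itself.

In the transfer-first group, inject only those still at metaphase, ideally checked with polarized light. Count and discard any that are extruding a second polar body. Residual cytochalasin can block extrusion and hide activation, so also keep a few uninjected and look for pronuclei at six hours.

If activation persists, try a different HVJ-E lot. The fallback is to do ICSI immediately after fusion, so that the sperm arrives at about the time the egg activates, though the freshly fused membrane may tolerate injection poorly. I wouldn't switch to electrofusion, which is more likely to activate them.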